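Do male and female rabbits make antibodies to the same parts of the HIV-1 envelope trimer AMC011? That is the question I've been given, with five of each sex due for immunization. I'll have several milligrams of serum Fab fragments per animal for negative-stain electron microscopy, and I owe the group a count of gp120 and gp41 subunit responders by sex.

Ordinarily I'd image everything on AMC011, but in rabbits given this vaccine, that misses some animals' gp41 responses, which the related AMC009 trimer reveals. A couple of overlooked responders could pass for a sex difference. Switching entirely won't do, because AMC009 misses gp120 responses and some on gp41.

So each rabbit gets imaged separately on both trimers. Since even the pair might leave something out, its combined sites count as a minimum. I'll compare the sexes on each trimer and on the combined maps, marking empty sites "not detected with these probes."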